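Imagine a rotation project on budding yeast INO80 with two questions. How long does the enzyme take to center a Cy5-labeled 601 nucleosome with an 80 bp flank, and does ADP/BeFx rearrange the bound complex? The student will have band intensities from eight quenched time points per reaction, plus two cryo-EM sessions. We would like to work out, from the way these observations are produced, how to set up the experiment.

Make the nucleosomes with yeast H2A, H2B and H3, using Xenopus H4 if convenient. The reasoning starts with the bands.

With enzyme in excess, each nucleosome is remodeled in a single turnover. Treating centering as one step, the unshifted population decays exponentially, and the shifted fraction is

f(t) = A × (1 − exp(−kt)).

Here A is the plateau, and the half-time is ln 2 / k. Nothing in this curve separates the enzyme's contribution to k from the substrate's.

Let k₀ be the rate on the usual Xenopus nucleosome at 10°C. Yeast H2A–H2B raises it about sevenfold, as does yeast H3, and the two factors multiply:

k ≈ 7 × 7 × k₀ ≈ 50 × k₀.

Frog histones would thus give a half-time about fifty times too long, and replacing only one component would leave it about seven times too long. The origin of H4 matters by no more than twofold.

A cryo-EM map, in turn, averages the particles that are kept. Seeing a response requires both that the particles change and that the changed ones are retained. With yeast histones, ADP/BeFx shuts the ATPase lobes and leaves the Arp8 module invisible in most particles, possibly because those histones favor an activated state in which it is mobile. With Xenopus histones, the map appears unchanged.

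The procedure follows from these points.

1. Assemble the three yeast histones and H4 on the labeled DNA.
2. Mix 40 nM INO80 with 10 nM nucleosomes at 10°C, since 30°C leaves only seconds to sample.
3. Add 1 mM ATP, omitting it from a control, and spread the eight points across the rise and plateau.
4. Fit f(t) and calculate the half-time.
5. Spend one microscope session without nucleotide and the other with ADP/BeFx.
6. Keep all good particles, and compare lobe closure and the proportion lacking Arp8 density between sessions.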